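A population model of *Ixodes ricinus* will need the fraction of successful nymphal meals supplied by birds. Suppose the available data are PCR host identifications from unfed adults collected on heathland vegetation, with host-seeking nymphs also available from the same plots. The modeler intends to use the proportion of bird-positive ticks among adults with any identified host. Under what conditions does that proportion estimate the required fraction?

Every adult has fed both as a larva and as a nymph, and in laboratory-reared, membrane-fed *I. ricinus*, some adults yield larval-host DNA, sometimes without the nymphal host.

1. Let N be the fraction of adults that fed on birds as nymphs, and L the fraction that did so as larvae. The model needs N.

2. Let a and b be the chances of detecting a nymphal and a larval meal. For simplicity, assume no false positives, equal detection across hosts, and few ticks with both meals detected.

3. The bird-positive fraction is then about aN + bL, and the fraction with any host is about a + b. The proposed proportion is therefore P ≈ (aN + bL)/(a + b).

4. Subtracting N gives the error, P − N ≈ b(L − N)/(a + b). It vanishes if b is zero or L equals N. Otherwise, the estimate is pulled toward larval host use, however many ticks are tested.

5. Solving for N requires a and b. Their values in wild ticks are not established, and laboratory rates must not be substituted as correction factors. Labs also differ in their results, so examine whether b is negligible in your hands.

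6. Screen for repeatable two-host signals in adults, nymphs and extraction blanks. An adult excess suggests that b exceeds zero, but no excess does not show that it is zero.

7. Regardless of that screen, assay adults fed different known blood at each stage, including recent molts, with controls never given the larval blood. Larval signal above controls disqualifies P. Equal signal in controls calls for fixing contamination or specificity and retesting. Few detected meals are inconclusive. Many nymphal detections and no larval ones support P for the assay, hosts and ages tested.

8. Without that support, report adult hosts as "larval or nymphal meal, stage unresolved," and keep P out of the model. First try estimating L from the host-seeking nymphs, and N from independent evidence, such as nymphs collected from animals.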